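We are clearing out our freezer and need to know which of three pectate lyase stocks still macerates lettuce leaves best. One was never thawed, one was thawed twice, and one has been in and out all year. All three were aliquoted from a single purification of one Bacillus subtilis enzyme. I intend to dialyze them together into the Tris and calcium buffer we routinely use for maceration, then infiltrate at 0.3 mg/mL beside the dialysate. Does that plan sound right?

Yes, go ahead with the one buffer. A common buffer distorts a ranking when the candidates are different enzymes with different pH optima, and then each needs profiling and a buffer of its own. Your tubes hold the same protein from the same preparation, so the pH favors none of them, and differences will reflect how they survived storage.

Spin after dialysis, match the concentrations, and infiltrate all three on the same leaves. Compare softening with the dialysate patch at about five hours and then daily, and keep the stock that performs best.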